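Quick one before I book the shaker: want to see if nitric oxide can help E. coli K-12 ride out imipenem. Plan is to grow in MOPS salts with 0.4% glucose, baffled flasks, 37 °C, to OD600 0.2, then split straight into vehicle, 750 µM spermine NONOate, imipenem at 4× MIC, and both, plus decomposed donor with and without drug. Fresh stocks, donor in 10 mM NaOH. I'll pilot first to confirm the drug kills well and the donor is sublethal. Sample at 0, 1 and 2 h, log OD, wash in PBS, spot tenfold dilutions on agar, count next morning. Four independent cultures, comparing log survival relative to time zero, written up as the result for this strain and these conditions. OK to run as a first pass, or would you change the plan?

Spermine NONOate has a half-life of roughly forty minutes at 37 °C and neutral pH, so nitric oxide release will be strongest early and taper over your two hours. Some will escape from the baffled flasks, some will oxidize to nitrite, and the cells will convert some to nitrate through Hmp. The dissolved concentration will therefore sit far below 750 µM, but delivery overlaps the killing period, and this dose should affect a culture at OD600 0.2. The leftover spermine and nitrite could alter drug entry or survival, which your decomposed donor arms cover. The small amount of NaOH from a concentrated stock should be absorbed by the MOPS.

Imipenem is somewhat unstable in solution, but fresh stocks, a short exposure and the killing pilot make ordinary decay an unlikely source of false protection. Washing and dilution should remove enough drug from a starting level of four times the MIC to prevent killing on the agar. The wash may also lose some rounded, fragile cells, so your counts represent those able to survive handling and form colonies. That is a reasonable definition of survival here, and it avoids relying on OD, which swelling and lysis distort.

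Nitric oxide inhibits respiration and branched-chain amino acid synthesis, so it may stall growth in this minimal medium, and stalled cells are killed poorly by beta-lactams. That would still be a real answer to your question. It would mislead only if you claimed a specific defense mechanism or protection in other media, and you are limiting the conclusion to these conditions. The donor-only counts and OD readings will show whether growth paused, while the two sampling times may show protection fading as the donor runs down.

I would book the shaker and run it as planned. I am fairly confident that none of these risks undermines a first pass. Better survival with fresh donor than with either vehicle or decomposed donor would support protection by nitric oxide under these conditions.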